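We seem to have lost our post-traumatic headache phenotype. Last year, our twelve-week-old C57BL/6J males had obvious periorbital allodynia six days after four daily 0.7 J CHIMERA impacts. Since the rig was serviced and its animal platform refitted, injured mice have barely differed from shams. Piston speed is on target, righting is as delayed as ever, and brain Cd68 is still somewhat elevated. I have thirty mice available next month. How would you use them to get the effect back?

Most people would turn up the pressure or add a fifth hit. I would first find out whether the refitted platform moved the head. Shifting contact from bregma to about 5 mm forward can nearly erase the threshold drop while preserving the righting delay and some glial response. All your checks could pass despite that shift.

Before using live animals, put ink on the piston and mark a cadaver in your usual position. If contact is forward, realign to bregma by external landmarks and record both settings.

Then assign ten mice each to sham, the current setting and verified bregma, leaving energy and schedule alone. Score grimace around day five, test thresholds blind on day six, and collect trigeminal ganglia for Egr1 around day seven. Model threshold as sham mean plus site effect, and estimate the gap between settings with a confidence interval.

I expect allodynia to return at bregma, although the supporting evidence is narrow. If that positive control also fails, investigate the assay next.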